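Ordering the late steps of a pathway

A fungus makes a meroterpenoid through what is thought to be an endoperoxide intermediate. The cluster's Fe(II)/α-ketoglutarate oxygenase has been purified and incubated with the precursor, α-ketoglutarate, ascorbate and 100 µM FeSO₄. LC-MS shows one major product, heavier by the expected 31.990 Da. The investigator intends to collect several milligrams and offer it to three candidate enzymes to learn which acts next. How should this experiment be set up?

First remake the intermediate with no added iron. Unbound Fe(II), kept reduced by ascorbate, can break an O–O bond and leave an isomer of identical mass. Feeding that isomer could make the true downstream enzyme look inactive.

Use oxygenase purified without chelators, relying on the metal it carries. Incubate about 10 µM enzyme with 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, at 30 °C. Run a second tube with 100 µM FeSO₄. Sample early and at 2.5 hours, quench without acid, and compare retention times. If the unsupplemented enzyme is inactive, load it with iron and desalt it.

A peak that displaces another of equal mass upon supplementation is a suspected artifact. Direct evidence for this mechanism is limited, so check whether Fe(II) and ascorbate alone generate it from the unsupplemented product. Scale up the condition that preserves the original product, characterize it by NMR and hydrogenolysis, and only then test the three candidates. If both tubes give the same products, the supplemented preparation will serve.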